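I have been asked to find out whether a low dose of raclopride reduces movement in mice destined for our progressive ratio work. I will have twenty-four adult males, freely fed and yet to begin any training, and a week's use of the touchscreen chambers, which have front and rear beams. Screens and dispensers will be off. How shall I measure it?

A weak antagonist dose in an operant chamber makes me think of false reassurance. Experienced mice can keep their breakpoint and hurry to the reward even as their general activity sinks, probably because much-repeated, cued actions become resistant to dopamine blockade. Anyone judging movement by those actions could miss the suppression.

But that requires a learned response, and these mice have none. With the equipment off, there isn't even a cue or a reward to approach. Whatever crosses the beams will be spontaneous movement, which is just what I was asked about.

An ordinary locomotor test will do, then. I'll randomise twelve mice to raclopride and twelve to vehicle, keep the injection delay and session length fixed, and compare beam breaks per minute. I can read that comparison directly as the dose's effect on activity.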